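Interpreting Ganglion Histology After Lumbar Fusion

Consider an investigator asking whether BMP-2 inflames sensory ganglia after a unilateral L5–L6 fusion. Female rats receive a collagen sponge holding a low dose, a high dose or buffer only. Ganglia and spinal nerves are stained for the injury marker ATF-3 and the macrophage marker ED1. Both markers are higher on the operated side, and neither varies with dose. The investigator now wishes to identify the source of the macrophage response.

The essential comparison requires a fourth group, operated on identically but left without an implant. At about one week, calculate the implant effect in each tissue as macrophage density with the buffer sponge minus density after surgery alone.

Blaming the operation because ATF-3 rose is unsafe. Surgery by itself can induce equal ATF-3 yet less macrophage accumulation, since a buffer-soaked sponge can attract additional cells to neighboring neural tissue, probably without direct contact. The opposite side lacks both surgery and sponge and cannot distinguish them. Because supporting data are limited, determine the effect for each material.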